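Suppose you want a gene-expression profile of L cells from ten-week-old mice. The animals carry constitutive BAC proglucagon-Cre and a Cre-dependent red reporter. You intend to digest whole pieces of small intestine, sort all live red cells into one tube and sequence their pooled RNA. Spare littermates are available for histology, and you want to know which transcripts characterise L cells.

**1. Which cells could reach the tube?**

Both L cells and stroma could. In mouse small intestine, this driver also labels GLP-1-negative mesenchymal cells in villus cores. A gate based on red fluorescence accepts either, so stromal transcripts could be mistaken for L-cell transcripts.

**2. What should precede the sort?**

Stain ten-week duodenum from reporter-carrying littermates with and without Cre, and give the lamina propria its own score. Separate co-stains pairing the reporter with GLP-1, vimentin and α-smooth muscle actin are a workable way to characterise its cells. Newborn sections or a direct proglucagon promoter reporter would miss the population.

**3. Will those stains settle every cell's identity?**

They may not. You can trust red, GLP-1-negative mesenchymal cells found in villus cores only with Cre as evidence of stromal labelling. However, each mesenchymal marker stains only some of them, and some L cells express vimentin. Judge position, shape and hormone staining together. Treat the red pool as potentially mixed, and confirm that a transcript occurs in GLP-1-positive epithelial cells before assigning it to them.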